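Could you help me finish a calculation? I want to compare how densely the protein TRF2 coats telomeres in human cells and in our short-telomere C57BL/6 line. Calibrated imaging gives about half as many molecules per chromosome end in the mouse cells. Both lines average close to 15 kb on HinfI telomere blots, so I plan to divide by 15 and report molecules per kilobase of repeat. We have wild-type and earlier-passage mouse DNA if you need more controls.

Fix the denominator first, because it could explain the whole difference. A mouse HinfI fragment contains around 10 kb of subtelomere, compared with a few kilobases for a human fragment. Dividing by 15 could understate your mouse density about threefold.

1. Digest your wild-type, earlier and current mouse samples, quantify them fluorometrically, and load equal masses on one pulsed-field gel. Repeat the short samples on a constant-field 0.7% gel to capture small fragments.

2. Probe the denatured DNA. Using background-subtracted intensity ODᵢ at length Lᵢ, obtain signal I = ΣODᵢ and mean M = I/Σ(ODᵢ/Lᵢ).

3. Fit M = S + kI for each gel, checking for straight lines and consistent intercepts. The length at zero signal, S, estimates the subtelomeric contribution.

4. Divide the mouse protein count by M − S, carrying the uncertainty through. Divide the human count by its separately corrected or sequenced repeat length.

5. Verify the length ratio by quantitative FISH with both species on one slide.

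If M − S is comparable to its uncertainty, get nanopore tract lengths before claiming any difference in density.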